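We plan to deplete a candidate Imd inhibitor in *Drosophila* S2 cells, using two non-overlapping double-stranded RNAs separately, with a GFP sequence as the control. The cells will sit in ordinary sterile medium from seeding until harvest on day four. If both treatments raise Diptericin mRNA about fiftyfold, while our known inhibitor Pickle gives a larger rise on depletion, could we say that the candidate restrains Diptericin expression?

**Best answer:** Off-target silencing is the obvious objection, but two independent RNAs make it unlikely. Your design does resemble a troublesome one, in which an inducible marker must reveal a missing brake. Such markers can fail when the control already drives them near their limit. That is probably why, six hours after heavy *Providencia rettgeri* infection, Diptericins can miss inhibitor loss that *Attacin D* reveals. Toll input, which varies with stimulus, can also hide Relish-only repressors. Reports conflict, so people infecting flies should check their readouts.

Those problems need a stimulus, and your cells receive none. Diptericin starts far below full induction and has ample room to rise. Keep it, normalize to your reference gene and the GFP control, and conclude from that result that the candidate limits basal Diptericin expression.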